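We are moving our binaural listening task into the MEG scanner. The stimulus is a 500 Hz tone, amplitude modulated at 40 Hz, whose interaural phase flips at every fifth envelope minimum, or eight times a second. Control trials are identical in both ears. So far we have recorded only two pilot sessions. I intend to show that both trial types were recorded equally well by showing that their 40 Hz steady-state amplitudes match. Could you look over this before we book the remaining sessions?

Raise the modulation rate to 80 Hz, and keep eight flips per second. The response to flipping is not sinusoidal, so it has harmonics, and the fifth lands exactly on 40 Hz in MEG just as in EEG. Longer epochs cannot separate it from the envelope response. Although a lone phase change briefly suppresses that response, regular flipping can leave the measured peak modestly larger, so equally good recordings could fail your check. By 80 Hz, the harmonics have largely faded.

Then run another pilot as follows.

1. Interleave controls with equally large phase jumps that are identical in both ears.
2. Cut epochs containing whole switching cycles, and average their complex spectra before taking magnitudes.
3. Inspect all multiples of 8 Hz, especially 72 and 88 Hz, or 32 and 48 Hz in your existing sessions.
4. If those peaks rival the between-condition difference in envelope response, judge quality from nonharmonic noise bins and rejection rates.

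The pilot matters because the evidence comes from limited EEG recordings, and the shift could have another direction at your sensors.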